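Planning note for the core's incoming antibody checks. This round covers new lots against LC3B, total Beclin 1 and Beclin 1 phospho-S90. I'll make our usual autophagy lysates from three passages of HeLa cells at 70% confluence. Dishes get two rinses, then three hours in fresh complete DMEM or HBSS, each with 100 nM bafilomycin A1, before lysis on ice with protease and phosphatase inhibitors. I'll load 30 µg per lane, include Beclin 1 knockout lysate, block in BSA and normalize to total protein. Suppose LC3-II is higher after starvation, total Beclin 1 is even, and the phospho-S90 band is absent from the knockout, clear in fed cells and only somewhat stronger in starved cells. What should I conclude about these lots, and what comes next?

The LC3B result fits a working lot, since starvation should deliver more LC3-II to lysosomes that bafilomycin prevents from clearing it. Even total Beclin 1 is also expected over three hours, provided that band disappears in the knockout. Total protein normalization makes uneven loading an unlikely explanation for either, and cold lysis with inhibitors argues against substantial phosphate loss.

The phospho-S90 result is less informative. Its absence from the knockout shows that the band is Beclin 1, but an antibody that also binds unphosphorylated Beclin 1 would pass that test. It would also give a clear fed band with only a modest rise on starvation, which is just what I would be looking at.

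However, a perfectly good lot could do this too, because my fed cells are not untreated. Bafilomycin inhibits the lysosomal proton pump, which can dampen mTORC1 signaling and stress cells over three hours. That risks raising S90 phosphorylation in complete medium and compressing the difference. I am unsure how large the effect would be in our HeLa cells, and they may simply have appreciable basal phosphorylation. Since every dish contains the drug, more passages would only reproduce the ambiguity.

I'll release the LC3B lot and, given a blank knockout lane, the total Beclin 1 lot, while holding phospho-S90 as unresolved. I'll add fed and starved dishes with vehicle instead of bafilomycin, and run all four conditions on duplicate membrane strips, treating one with lambda phosphatase and the other with buffer before probing. If the band survives phosphatase while a trusted phospho-epitope on that strip disappears, the lot fails. If it vanishes, the lot is phosphorylation-dependent and I can release it, and a wider starvation response without bafilomycin would tell me to use drug-free lysates for future checks.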